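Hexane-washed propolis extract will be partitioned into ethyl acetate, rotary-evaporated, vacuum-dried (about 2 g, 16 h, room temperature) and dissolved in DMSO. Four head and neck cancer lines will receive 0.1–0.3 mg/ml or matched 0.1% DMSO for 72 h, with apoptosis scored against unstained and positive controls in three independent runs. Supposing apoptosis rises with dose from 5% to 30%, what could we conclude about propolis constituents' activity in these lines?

Let's follow a cell from the moment of dosing. It meets propolis compounds, 0.1% DMSO and any ethyl acetate trapped in the resin. Only the DMSO is matched, so could the ethyl acetate kill it? A sticky 2 g mass can retain solvent after overnight vacuum, so we'll generously allow 5%. At the top dose, that gives 15 µg/ml, or roughly 0.17 mM, whereas toxicity generally takes many millimolar or more. Over the next hours, some evaporates and some is hydrolysed to trivial amounts of ethanol and acetate. Meanwhile, the cell spends three days in up to roughly twenty times that mass of propolis compounds, or more if the resin is drier.

At harvest, a dying cell may already have detached, and we could discard it with the medium. Pooling floating and attached cells prevents that, and any loss would understate the rise rather than create it.

We could therefore conclude that constituents of this fraction induce dose-dependent apoptosis in the responding lines under these culture conditions, from 5% to 30% at 72 hours. Residual solvent is far too dilute to explain it. Which compounds are responsible, how they act and whether they spare normal cells remain separate questions.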